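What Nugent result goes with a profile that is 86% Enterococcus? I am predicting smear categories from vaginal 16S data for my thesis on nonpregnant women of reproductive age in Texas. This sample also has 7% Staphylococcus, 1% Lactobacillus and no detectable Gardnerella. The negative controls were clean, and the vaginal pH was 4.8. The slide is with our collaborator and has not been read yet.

Your best prediction is 0–3. The scoring rules tempt you toward 4–6, since missing lactobacilli earn four points and cocci earn none. However, when profiles are paired with smears, low scores are the commonest outcome for Enterococcus dominance, and for Staphylococcus dominance too. Go by that subtype pattern, because few Lactobacillus reads do not reliably push the score up. A pH of 4.8 is unremarkable for this community and doesn't change the call. Data on these subtypes are limited, so ask for a blinded reading with rods and cocci noted separately.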